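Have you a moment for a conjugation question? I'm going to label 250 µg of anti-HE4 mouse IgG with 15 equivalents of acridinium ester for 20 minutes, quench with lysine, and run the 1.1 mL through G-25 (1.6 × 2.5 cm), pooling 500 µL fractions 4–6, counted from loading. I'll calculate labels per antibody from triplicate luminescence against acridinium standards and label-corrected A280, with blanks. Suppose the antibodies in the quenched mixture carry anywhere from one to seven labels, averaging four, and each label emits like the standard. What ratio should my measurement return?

Luminescence gives you moles of acridinium and corrected A280 gives you moles of IgG, so their ratio is the average over whatever antibody reaches the pool. The question is whether that pool represents the mixture.

Could the heavily labelled molecules run ahead and be collected unevenly? Each label adds roughly 0.5 kDa, so going from one to seven adds about 3 kDa to a 150 kDa protein, or 2%. More decisively, G-25 excludes proteins above about 5 kDa. All these antibodies stay outside the beads and travel together in the void volume, so the column cannot sort them by label number. Even clipping an edge of the peak would cost you material without shifting the average.

Your bed is about 5 mL, with a void volume of roughly 1.5 mL. A 1.1 mL load should therefore emerge from about 1.5 to 2.6 mL, plus a little spreading, and fractions 4–6 cover 1.5–3.0 mL. Hydrolysed and lysine-quenched label come later, around a full bed volume, so the light in your pool should be essentially all from conjugate. Since each bound label emits like the standard and you are correcting for its absorbance, both halves of the ratio are sound.

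You should measure about four labels per antibody.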